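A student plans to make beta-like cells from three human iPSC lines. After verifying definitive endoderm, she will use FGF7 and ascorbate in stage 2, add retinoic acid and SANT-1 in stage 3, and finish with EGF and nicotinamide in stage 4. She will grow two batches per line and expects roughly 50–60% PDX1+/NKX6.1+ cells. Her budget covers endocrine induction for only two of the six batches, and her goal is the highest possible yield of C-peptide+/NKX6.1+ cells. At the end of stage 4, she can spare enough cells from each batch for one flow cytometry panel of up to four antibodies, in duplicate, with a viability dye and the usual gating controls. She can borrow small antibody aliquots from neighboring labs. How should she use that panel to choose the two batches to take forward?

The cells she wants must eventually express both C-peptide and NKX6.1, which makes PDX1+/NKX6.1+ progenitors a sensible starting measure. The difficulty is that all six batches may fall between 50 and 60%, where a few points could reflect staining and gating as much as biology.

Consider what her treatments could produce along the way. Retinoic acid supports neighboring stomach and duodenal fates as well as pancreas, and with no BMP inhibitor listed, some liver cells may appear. Liver cells should fall outside the double-positive gate, but can she assume the same of cells leaning toward intestine? The duodenum also expresses PDX1, and BMP signaling, which nothing in her recipe restrains, can push gut endoderm toward posterior fates. A partly patterned cell might switch on NKX6.1 while still running an intestinal program. She would count it as a progenitor, yet it might respond poorly to endocrine induction.

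She should therefore borrow an antibody to the intestinal regulator CDX2 and stain it together with PDX1 and NKX6.1. Among live single cells, she should gate the double positives and ask what share also expresses CDX2. Total CDX2 would not answer this, because a good batch could carry it mostly in NKX6.1-negative cells. Averaging the duplicates, she should take forward the two batches with the most abundant PDX1+/NKX6.1+ cells that are largely CDX2-negative, even if another has a slightly higher double-positive percentage. This guards against a plausible cause of failure, but low CDX2 cannot guarantee a good yield, which only the induction will show.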